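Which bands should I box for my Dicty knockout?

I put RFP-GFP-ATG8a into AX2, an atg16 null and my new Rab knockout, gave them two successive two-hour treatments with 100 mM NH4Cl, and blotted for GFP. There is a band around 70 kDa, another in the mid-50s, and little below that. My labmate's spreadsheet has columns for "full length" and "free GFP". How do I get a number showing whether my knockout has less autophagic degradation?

In NH4Cl-treated Dictyostelium, the autophagy-dependent product of this reporter can be intact RFP-GFP, about 54 kDa, with no detectable free GFP. That spreadsheet could therefore score every strain near zero, even if yours has a real defect.

Box your two visible bands, subtract background, and compare lower / (lower + upper) across strains. Because constructs vary, confirm that the lower band also binds anti-RFP and is weaker in the atg16 null. Count 27 kDa signal as additional product only if it shows up and your controls tie it to autophagy.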